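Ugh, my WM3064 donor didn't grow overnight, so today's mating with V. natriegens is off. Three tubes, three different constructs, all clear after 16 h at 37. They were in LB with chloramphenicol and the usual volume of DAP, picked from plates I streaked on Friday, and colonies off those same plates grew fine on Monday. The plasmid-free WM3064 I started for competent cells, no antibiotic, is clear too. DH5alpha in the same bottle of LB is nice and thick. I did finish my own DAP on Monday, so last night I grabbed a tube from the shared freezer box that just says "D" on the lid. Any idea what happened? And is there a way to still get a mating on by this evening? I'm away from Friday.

The "D" tube almost certainly wasn't DAP, or was much too dilute. The plasmid-free culture rules out the chloramphenicol and constructs, and DH5alpha clears the LB. You can still mate tonight if you start from the plates, since the cells in those tubes have probably lysed.

1. Borrow trusted DAP or make a 30 mM stock (5.7 mg/mL in water, warmed to dissolve and filter sterilised). Use it at 1:100.
2. Scrape a generous loopful of each donor into 3 to 5 mL of warm LB with DAP and chloramphenicol, aiming for an OD of about 0.1. Shake at 37 °C, and expect a usable 0.5 or so in three to four hours. Rising turbidity by two hours also rules out the less likely explanation, that the plates have died.
3. Start V. natriegens in LB with v2 salts about two hours before you need it. Remake any mating plates that got the mystery stock.
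4. Wash 1 mL of each donor twice, gently, to remove the chloramphenicol. Mix with recipient at your usual ratio (or about 3:1), resuspend in 50 µL and spot on your mating agar with DAP. Leave overnight at 30 °C.
5. Tomorrow morning, wash the cells and plate neat and diluted on selective agar without DAP. You may have colonies by evening, though integrants can need until the next day.

If the cultures lag, scrape donor straight from Friday's plates, wash it and mate with that. Efficiency may be lower, but it is usually enough for a replicating plasmid. Save some growth for this, and restreak each donor on fresh DAP agar today.

If colonies won't be ready before you leave, ask someone to restreak and freeze them. Leave a note to keep the plates at room temperature, because V. natriegens survives poorly in the fridge.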